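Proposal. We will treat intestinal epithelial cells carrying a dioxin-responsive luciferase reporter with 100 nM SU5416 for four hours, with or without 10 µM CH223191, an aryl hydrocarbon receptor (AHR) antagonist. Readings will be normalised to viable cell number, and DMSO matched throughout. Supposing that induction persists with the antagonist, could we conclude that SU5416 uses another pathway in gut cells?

Review. Unequal cell survival is the usual objection, but your normalisation covers it.

My concern is that the argument rests on an inhibitor doing nothing. An inhibitor proven against one activator may spare another acting on the same target, so a surviving response cannot by itself exclude that target.

In hepatoma reporters, SU5416 can retain most of its activity under this hundredfold excess while still requiring AHR. The reason is unknown and other labs' findings are mixed, so in gut cells this is only a suspicion. If it holds, you would be chasing a pathway that isn't there.

Calibrate first. Titrate SU5416 to below its EC50, with and without 10 µM antagonist, and confirm that the antagonist inhibits 1 nM TCDD in parallel. If SU5416 blockade is weak, compare AHR-knockout cells with receptor-restored ones. Claim another pathway only if induction survives the loss of the receptor.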